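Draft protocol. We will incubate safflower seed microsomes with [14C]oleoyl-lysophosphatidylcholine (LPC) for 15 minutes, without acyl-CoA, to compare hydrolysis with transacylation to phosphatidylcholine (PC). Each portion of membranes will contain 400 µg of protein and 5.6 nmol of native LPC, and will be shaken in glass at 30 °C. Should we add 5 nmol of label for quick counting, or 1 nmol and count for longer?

Comments. Raising a reactant fivefold for convenience gives me pause, since a heavily driven system can yield less of the desired product. In these membranes, flooding with LPC can turn the main product from PC to free fatty acid, for reasons unknown. That requires a large excess over what the membranes already hold, though, and your higher dose is slightly below their 5.6 nmol. There is no excess, so take the stronger signal.

1. Add 5 nmol per tube, and incubate as drafted.
2. Score free fatty acid as hydrolysis, and PC plus diacylglycerol, which probably comes from it, as transacylation.
3. Convert counts to amounts using the stock specific activity multiplied by 5/10.6, the added share of all the LPC.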